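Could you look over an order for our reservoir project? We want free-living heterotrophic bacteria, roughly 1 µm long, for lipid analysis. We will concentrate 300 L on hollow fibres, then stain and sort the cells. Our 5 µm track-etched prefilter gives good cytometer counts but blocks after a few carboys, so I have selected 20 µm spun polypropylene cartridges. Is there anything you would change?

Yes, trial 35 µm pleated polypropylene first. Bacteria can lodge among the fibres of a 20 µm cartridge, costing you a third to a half of them, and pleats alone will not fix that.

The suggestion comes from limited experience with marine cyanobacteria, so verify it for your cells. Make replicate runs through the whole rig at working flow, with your membrane as the reference. Compare the fractions recovered, counting cells as concentration times volume. Go coarser if the cartridge clearly trails, confirm at 300 L, and rely on sorting for purity.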